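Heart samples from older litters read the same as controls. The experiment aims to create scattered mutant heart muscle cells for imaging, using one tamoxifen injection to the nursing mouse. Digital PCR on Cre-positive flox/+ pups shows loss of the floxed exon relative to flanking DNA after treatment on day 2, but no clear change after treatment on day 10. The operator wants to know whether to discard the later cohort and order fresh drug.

Recording these hearts as uninduced would confuse an undetectable change with zero and could waste useful mosaics. Deleting 1% of floxed alleles in heterozygotes lowers the exon/flank ratio by only 0.005. Persistent circles of excised DNA can reduce that shift further.

Good tamoxifen can give low values. In kidney, measured deletion after maternal dosing can sink to around 1% beyond the first week, falling much faster than body size predicts. Support is limited and organs differ, so establish the heart's age response yourself.

1. Set up digital PCR across the recombined junction and calibrate it with known mixtures reaching below 1%.
2. Test several litters from every injection day, including day 2, alongside uninduced hearts.
3. Load about 100 ng per 25 µL and combine wells until induced samples yield at least 100 positives, or report the detection limit.
4. Multiply the junction/flank concentration ratio by 200 to obtain percent deletion.

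A signal above uninduced background shows that induction occurred. If it is too sparse for imaging, pilot day 1 or 2 before simply raising the dose.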